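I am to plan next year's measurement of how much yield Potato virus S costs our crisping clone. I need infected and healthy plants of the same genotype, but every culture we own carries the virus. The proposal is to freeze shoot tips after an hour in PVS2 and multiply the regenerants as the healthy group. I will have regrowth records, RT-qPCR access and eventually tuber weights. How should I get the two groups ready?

My whole comparison depends on the healthy group being healthy. An hour in PVS2 followed by freezing leaves virus S in potato, so I would be comparing infected plants with infected plants and might wrongly call the virus harmless. A shorter exposure would only cost me regrowth.

I need a treatment before the freezing. Four weeks on 100 mg/L ribavirin, followed by the planned 60-minute exposure and liquid nitrogen, leaves most regenerants clean. I should budget for only about 10–30 shoots per hundred tips.

Could I just extend the PVS2 to 135 minutes? That occasionally yields a clean plant, but the evidence is slight and I would lose at least 95% of my tips. Nothing here prevents pretreatment, so I have no reason to take that gamble.

Each line needs RT-qPCR at three months, and each negative needs another test after three months in the greenhouse. I will keep some infected stock for comparison, start the rest on ribavirin now, and plant the healthy plots only from lines that pass twice.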